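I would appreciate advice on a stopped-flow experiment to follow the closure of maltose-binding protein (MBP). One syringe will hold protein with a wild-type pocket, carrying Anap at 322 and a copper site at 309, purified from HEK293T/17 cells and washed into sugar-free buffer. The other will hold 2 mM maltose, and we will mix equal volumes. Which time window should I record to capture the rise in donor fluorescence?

What catches my attention is the combination of a wild-type pocket and HEK293T/17 expression. In equilibrium FRET measurements, such Anap-labeled protein can already read closed and be indifferent to maltose, despite extensive washing and ion exchange. The reason remains unsettled. On your instrument, a flat trace could then be mistaken for closure within the dead time.

Choose the time window after a cuvette test. Measure copper quenching with no sugar and with saturating maltose, using an acceptor-site-free construct to correct both readings. Closure separates 322 and 309 by about 4 Å more, so quenching should fall, although the calculated change may be a little smaller. If it does, proceed with your protein.

If it remains at the closed value, make W340A and repeat the test. This mutant switches reliably, though its rates must be reported as the mutant's own. Its apparent affinity is around 0.3 mM, so your final 1 mM would leave over a fifth unoccupied. Load 20 mM maltose to reach 10 mM after mixing, and start with your shortest window.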